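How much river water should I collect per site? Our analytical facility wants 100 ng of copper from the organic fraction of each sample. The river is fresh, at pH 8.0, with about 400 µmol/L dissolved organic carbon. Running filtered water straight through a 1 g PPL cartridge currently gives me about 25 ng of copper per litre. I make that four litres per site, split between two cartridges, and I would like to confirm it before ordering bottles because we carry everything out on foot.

About two litres may do if you first bring the filtrate to pH 2 with trace-metal-grade HCl. At pH 8, most ligands are charged and escape the cartridge, taking their copper along. Acid dissociates some complexes, roughly halving copper per carbon, but about quadruples carbon retention. Multiply the two: 4 × 0.5 = 2, so expect around 50 ng per litre. Rivers vary, so confirm this with blank-corrected replicates at both pH values before ordering, and allow spare volume. Don't count on this gain at mid-estuarine salinity, or assume native complexes survive.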